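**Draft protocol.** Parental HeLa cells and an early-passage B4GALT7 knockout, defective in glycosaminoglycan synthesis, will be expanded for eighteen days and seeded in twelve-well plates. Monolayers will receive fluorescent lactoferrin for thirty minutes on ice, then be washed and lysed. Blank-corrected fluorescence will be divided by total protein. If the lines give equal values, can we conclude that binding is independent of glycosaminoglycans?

**Comments.** Most readers will ask about unequal cell numbers, but normalising to protein takes care of that.

My concern is the long stretch of growth between establishing a defect and relying on it. Cells that lack or circumvent a defect can come to represent the whole line, making its consequences look slight. In the fungus Candida, verified deletion clones can all carry an additional chromosome-wide change, possibly because only those cells survive, so the deleted gene may look needless.

Here the cells to worry about are any that still make heparan sulfate. If they form a fraction f of the knockout culture and bind like the parent, the difference shrinks to (1 − f) of its true size, and lysis destroys the evidence of mixing.

Such cells can take over early-passage CHO mutant stocks in weeks, for reasons not established. Whether your HeLa line does this needs testing, and until then equal values are inconclusive. Please add these steps:

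1. Stain both lines with 10E4 at the binding passage, with a viability dye and a secondary-only control, and inspect flow histograms.
2. If the knockout is mixed, subclone at 0.5–1 cell per well, screen about twenty clones, and repeat with a negative one.
3. Claim heparan sulfate independence only if equal binding, above background, persists with a uniformly negative knockout and a positive parent.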